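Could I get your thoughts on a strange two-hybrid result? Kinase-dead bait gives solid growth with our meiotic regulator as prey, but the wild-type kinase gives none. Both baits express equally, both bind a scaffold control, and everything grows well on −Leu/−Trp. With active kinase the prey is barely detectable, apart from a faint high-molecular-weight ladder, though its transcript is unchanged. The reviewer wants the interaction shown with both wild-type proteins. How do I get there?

Most likely the wild-type kinase binds and phosphorylates your prey, triggering its ubiquitination and destruction. The ladder, unchanged transcript and normal scaffold binding all fit. I would repeat the two-hybrid on plates containing MG132, which lets phosphorylated prey accumulate while the kinase stays active, and back it with a co-immunoprecipitation.

1. Confirm that you can rescue the prey. Treat your reporter strain with 50 to 100 µM MG132 for one to two hours alongside DMSO, and blot TCA extracts. Growth with proline as the nitrogen source plus 0.003% SDS lets the drug in, as does pdr5Δ. Recovery of prey specifically with active kinase supports the model.

2. Pour −Leu/−Trp and separate −Leu/−Trp/−His and −Leu/−Trp/−Ade plates with 75 µM MG132, 0.5% DMSO and 0.003% SDS for uptake, added at about 55°C, plus a matching set without drug. Spot tenfold dilutions with positive and negative controls. After three days at 30°C, look for growth above the negative control on selection and comparable growth on −Leu/−Trp. The dose is a starting point, so lower it if it impairs growth, and confirm prey recovery on these plates before trusting a negative.

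3. Do the co-immunoprecipitation under the step 1 conditions, with protease and phosphatase inhibitors and 10 mM N-ethylmaleimide. Include kinase-dead and no-bait controls. If mostly ladder accumulates, induce the kinase briefly so that unmodified prey is still present. Use a copper or estradiol system, since Gal4 two-hybrid strains cannot induce GAL promoters normally.

4. If prey returns but binding is weak, the kinase probably releases it after phosphorylation, whereas the dead enzyme traps it. Crosslink cells with 1% formaldehyde for about ten minutes before quenching with glycine.

5. In parallel, try a pull-down with purified proteins without ATP. Both are wild type, neither phosphorylation nor degradation can occur, and it shows direct binding, which matters because MG132 stabilizes many proteins. This is your best fallback, and adding ATP to a second tube tests release.

If the plates fail, try a lacZ readout after a few hours of MG132, or remove the responsible ligase. SCF with Grr1 or Cdc4 is the first suspect for a phosphodegron, although grr1Δ grows poorly and CDC4 needs a conditional allele. A phosphosite mutant prey would support the mechanism but would not meet the request for wild-type proteins.

Include the prey blot in your response, because it explains the negative result and suggests that the regulator is a substrate. Reserve the word ubiquitinated until a denaturing His-ubiquitin pull-down confirms the ladder.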